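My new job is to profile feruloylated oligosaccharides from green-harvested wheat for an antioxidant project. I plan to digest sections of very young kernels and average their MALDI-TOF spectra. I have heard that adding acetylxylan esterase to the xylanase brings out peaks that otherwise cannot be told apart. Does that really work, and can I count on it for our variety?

Yes, it works in young wheat, though I can vouch for only one cultivar, near 245 degree-days. Weak peaks assigned to feruloylated oligomers show at m/z 745 and 877, where xylanase alone leaves nothing distinguishable from acetylated oligomers' isotopes. Our variety needs its own check. Sharper resolution cannot replace that, since the esterase might be making the ions instead of revealing them. I'll digest adjacent sections both ways, increase the esterase until the 42 Da ladders clear, and adopt that dose if both peaks stay above noise.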